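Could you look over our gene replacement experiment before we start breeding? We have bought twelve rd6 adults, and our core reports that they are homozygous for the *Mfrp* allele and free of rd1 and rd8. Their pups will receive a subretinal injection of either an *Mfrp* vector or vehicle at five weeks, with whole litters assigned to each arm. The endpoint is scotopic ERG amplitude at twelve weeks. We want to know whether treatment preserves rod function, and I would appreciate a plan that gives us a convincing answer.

The most valuable change is to test your breeders for *Pde6b* rd10. It can occur in commercial rd6 stock, and your core's rd1 assay will miss it if, as usual, it targets exon 7. Carriers have no detachment to give them away, but about a quarter of the pups from two carriers will be homozygous. Those pups lose the outer nuclear layer by six weeks, develop detachments, and have no recordable scotopic ERG by about ten weeks. You could mistake them for surgical injuries or treatment failures. If they clustered in the vehicle arm, an ineffective vector could look protective.

1. Before mating, amplify *Pde6b* exon 13 from all twelve adults and Sanger sequence c.1678C>T (p.R560C). On the coding strand, C alone means wild-type, overlapping C and T peaks mean a carrier, and T alone means a homozygote.
2. Use only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. Replace any carrier, or cross it to a noncarrier and select clean rd6 homozygotes. Store DNA and test future imports too.
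3. Perform OCT at four weeks, before surgery can confuse the picture, and again at six. At four weeks, expect rd6 mice to retain roughly three quarters of normal outer retinal thickness, and rd10 homozygotes among them only about a quarter. Severe thinning or detachment in a subset of uninjected eyes suggests another mutation, so keep watching in later generations.
4. If such animals remain unexplained, sequence affected and unaffected relatives' genomes at about 30-fold coverage. For an affected-by-unaffected cross with mixed offspring, filter both for recessive inheritance (affected homozygous, unaffected heterozygous) and for dominant inheritance (affected heterozygous, unaffected wild-type). Prioritize coding variants and confirm them in more mice.
5. Randomize treatment within the clean litters, then record your ERGs.

There is little evidence on how widespread rd10 is, but one extra amplicon per breeder will settle it for your stock.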